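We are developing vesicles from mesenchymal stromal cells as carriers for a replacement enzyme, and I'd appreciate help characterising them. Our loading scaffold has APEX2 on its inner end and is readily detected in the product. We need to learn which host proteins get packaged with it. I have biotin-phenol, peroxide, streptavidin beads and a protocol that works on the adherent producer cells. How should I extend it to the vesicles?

The essential change is to run the reaction on pelleted, unlysed vesicles. Treating the whole culture can biotinylate your producer cells yet leave the product blank, however much you concentrate it later. High dilution may be responsible, though the cause is unsettled.

Condition for two days using vesicle-depleted serum and take the medium off untreated. Centrifuge for 10 minutes at 300 × g and 20 minutes at 2,000 × g, concentrate around tenfold on an ultrafilter, and precipitate with polymer.

Overlay the pellet with biotin-phenol (500 µM, 30 minutes), then add H2O2 (1 mM, one minute), never stirring it up. Stop and rinse with 10 mM ascorbate, 5 mM Trolox and 10 mM azide. Extract in quencher-containing RIPA for bead capture.

The support comes only from qualitative HEK293 blots, so test your material against a second pellet with peroxide omitted. You want a clearly stronger streptavidin smear. Take that control through capture too, to reveal precipitated contaminants. Read hits as possible co-packaged proteins, since a labelling radius near 20 nm cannot establish binding.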